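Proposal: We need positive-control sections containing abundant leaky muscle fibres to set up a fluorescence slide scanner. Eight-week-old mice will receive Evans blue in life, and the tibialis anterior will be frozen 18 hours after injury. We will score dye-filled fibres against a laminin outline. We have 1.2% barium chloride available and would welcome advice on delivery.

Review: Cutting damage might seem a source of false positives, but the dye enters fibres before any cutting occurs. I also considered the use of a harsh treatment so shortly before sampling, since collateral injury misleads whenever a readout depends on the cells caught up in it. A 50 µL injection kills most satellite cells by this time and delays division, so activation studies are better served by 10 µL.

That loss will happen in your muscles too, but it cannot change your answer. Dye enters a fibre because its membrane is breached, with no contribution from satellite cells. Broad damage is exactly what you need. Inject the usual 50 µL along the muscle, under anaesthesia with analgesia, and collect at 18 hours as planned.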